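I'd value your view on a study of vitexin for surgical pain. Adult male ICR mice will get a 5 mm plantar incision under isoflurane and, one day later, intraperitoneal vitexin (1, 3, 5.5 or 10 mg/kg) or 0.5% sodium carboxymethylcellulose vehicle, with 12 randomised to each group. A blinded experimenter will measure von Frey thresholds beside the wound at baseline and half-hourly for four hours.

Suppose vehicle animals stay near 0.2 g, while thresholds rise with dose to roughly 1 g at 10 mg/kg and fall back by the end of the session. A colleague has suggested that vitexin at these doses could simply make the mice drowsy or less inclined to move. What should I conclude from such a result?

Let's imagine we report pain relief and turn out to be wrong. Vehicle, randomisation and blinding would all have looked fine, because none tells us whether a paw stays down through reduced sensitivity or reduced ability to respond. Sedation could also increase with dose and wear off within hours, so the shape of the curve doesn't settle it.

How much sedation would we need? The mice would have to tolerate five times the force beside a fresh wound. Withdrawal is largely a spinal reflex and usually survives mild drowsiness, and we routinely test mice while they are resting quietly. A shift this large would probably require impairment visible as poor posture or unsteady walking. That is unlikely from 10 mg/kg or less of a flavone glycoside with limited expected brain entry. Residual isoflurane is also no explanation, since it will have cleared a day later and all groups received it.

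We should conclude that vitexin most likely produces a dose-dependent, transient reduction in mechanical hypersensitivity after incision. Sedation is an unlikely explanation, although we haven't measured it. A rotarod or open-field test at 10 mg/kg, timed to the peak effect, would answer your colleague directly and let us describe the dose as non-sedating.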